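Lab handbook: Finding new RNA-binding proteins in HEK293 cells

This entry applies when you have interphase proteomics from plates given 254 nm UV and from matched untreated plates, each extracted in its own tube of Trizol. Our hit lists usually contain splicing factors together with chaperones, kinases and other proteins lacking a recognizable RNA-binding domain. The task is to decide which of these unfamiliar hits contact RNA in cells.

1. Record existing hits as "UV-enriched candidates." Crosslinked complexes increase the recovery of free protein, so a control in its own tube underestimates background. Neither replication nor repeated extraction cures this.

2. Grow SILAC-labeled populations, irradiate one, and pool equal amounts before extraction. This step matters most, because it gives free protein from both populations the same recovery.

3. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times. Vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat. Plain methanol precipitation would collect free protein too. Adjust conditions to keep RNA while minimizing RNase-insensitive protein.

4. Reserve material for gels before adding protease, then measure each protein's irradiated (CL) and unirradiated (nCL) intensities. Calculate the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and the bound fraction, (CL − nCL)/(CL + nCL). Both require pooled samples, and neither measures occupancy in cells.

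5. Check purity by dividing summed bound intensity, CL − nCL, by total intensity. Aim for about 90%.

6. Rank hits by S/N and abundance beside established binders, since clean preparations make even trace proteins significant. Distrust low abundance or S/N below 1, and require S/N above 3 when comparing conditions.

7. Run equal reserved aliquots with and without RNase on SDS-PAGE and immunoblot. RNA retards crosslinked protein, so call a hit a binder only when RNase strengthens its normal-mass band. Here S/N = (treated − untreated)/untreated. Include unirradiated material, nucleolin (positive) and β-tubulin (negative), and stain for RNA to confirm digestion.

8. Log absent or unchanged bands as unproven, and use an independent in-cell assay. Equal bands indicate mostly free protein, which can conceal a rare or poorly crosslinking binder.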